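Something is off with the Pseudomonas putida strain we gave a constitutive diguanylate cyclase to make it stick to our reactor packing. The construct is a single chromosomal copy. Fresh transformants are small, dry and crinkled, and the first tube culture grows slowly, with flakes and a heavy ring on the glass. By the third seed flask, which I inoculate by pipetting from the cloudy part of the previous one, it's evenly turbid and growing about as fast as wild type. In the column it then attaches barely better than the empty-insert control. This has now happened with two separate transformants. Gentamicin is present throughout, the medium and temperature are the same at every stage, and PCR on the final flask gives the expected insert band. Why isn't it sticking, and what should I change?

Your seed train is almost certainly selecting mutants that have lost stickiness. High c-di-GMP slows growth and puts the cells you want in the flakes and ring, so pipetting from the cloudy part transfers the faster-growing escapees. Gentamicin only selects for the marker, and a normal PCR band won't reveal a point mutation.

The likeliest change is in the cyclase or its promoter, followed by a suppressor affecting LapA or polysaccharide production. Plate the first culture and final flask on Congo red agar, where smooth, paler colonies taking over would confirm escape. Sequence the whole cassette from a few smooth ones. If it's intact, the mutation is probably elsewhere.

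For the next run, freeze single-use glycerol aliquots from the earliest culture of a crinkled transformant. Skip the seed flasks and inoculate from one short culture, including its ring and flakes, or scrape fresh plates if you need more biomass. Disperse the cells by vortexing with glass beads, and let them attach for an hour or two before starting flow. Plate the actual inoculum to check that it's still crinkled, and match doses by protein or pellet weight, since clumps make OD unreliable.

If scale demands several seed stages, put the cyclase under a tightly controlled inducible promoter, such as a rhamnose system, and switch it on only at loading.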